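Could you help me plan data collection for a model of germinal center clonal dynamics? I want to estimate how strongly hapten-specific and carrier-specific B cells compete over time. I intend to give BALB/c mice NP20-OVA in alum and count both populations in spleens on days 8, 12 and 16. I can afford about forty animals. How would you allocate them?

Your counts will arise from two populations expanding in shared germinal centers, with their balance set largely by how much NP the ovalbumin carries. In C57BL/6 mice on day 8, a loading near yours pushes OVA binders under roughly 2% of germinal center B cells. Expect something similar in BALB/c, in which case quite different competition strengths would all fit the same nearly empty OVA gate.

Choosing the antigen therefore matters more than adding replicates.

1. Obtain NP9-OVA and NP3-OVA. In that C57BL/6 setting, both admit the two populations, with NP leading under NP9 and OVA leading under NP3.
2. Give three mice each conjugate, using 100 µg intraperitoneally, mixed 1:1 with alum, to check your strain on day 8.
3. Stain with NP-PE at 1:200 and fresh OVA tetramers at 1:100 to 1:200. Record both frequencies, their ratio and germinal center size.
4. Keep both stains at later harvests, when the balance may drift, and give each conjugate its own starting balance in the model.

If the pilot shows both populations clearly, divide the remaining mice across the two conjugates and three dates.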